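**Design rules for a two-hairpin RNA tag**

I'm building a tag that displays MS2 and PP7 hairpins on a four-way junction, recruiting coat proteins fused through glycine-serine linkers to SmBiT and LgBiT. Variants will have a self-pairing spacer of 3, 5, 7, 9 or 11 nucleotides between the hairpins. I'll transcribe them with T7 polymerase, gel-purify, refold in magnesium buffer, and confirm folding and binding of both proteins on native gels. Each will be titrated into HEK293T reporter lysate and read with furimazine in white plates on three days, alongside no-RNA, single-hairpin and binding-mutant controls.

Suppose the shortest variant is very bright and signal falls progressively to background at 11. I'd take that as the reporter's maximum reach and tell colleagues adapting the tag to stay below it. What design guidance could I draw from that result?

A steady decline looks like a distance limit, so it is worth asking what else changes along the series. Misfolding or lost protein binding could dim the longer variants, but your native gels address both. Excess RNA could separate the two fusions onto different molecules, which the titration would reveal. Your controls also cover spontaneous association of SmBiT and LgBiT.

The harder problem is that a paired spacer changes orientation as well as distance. A maximum reach assumes that only distance matters, which feels safe because the linkers are flexible and the decline is smooth. But how far do the proteins actually move? Your spacer pairs with itself, so eight added nucleotides make about four base pairs. At 0.28 nm and 33 degrees each, that is only 1 nm but roughly 130 degrees. Turning bulky proteins away from each other could give the same smooth decline, and linkers need not compensate. Signal may partly return near a full turn, about twenty nucleotides beyond your shortest spacer.

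Tell colleagues that 3 worked best among those tested, without quoting a limit. Extend the series from 13 to 25 nucleotides in steps of two, at matched RNA amounts, and look for that rebound.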